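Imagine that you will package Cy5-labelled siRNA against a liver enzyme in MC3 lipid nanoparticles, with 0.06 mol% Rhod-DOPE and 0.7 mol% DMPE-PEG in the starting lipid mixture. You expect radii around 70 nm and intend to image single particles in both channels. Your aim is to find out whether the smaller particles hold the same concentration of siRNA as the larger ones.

**1. What is the best starting interpretation of rhodamine brightness?**

Start with volume. In MC3 particles formed with mRNA at pH 3.0, premixed Rhod-DOPE scales roughly as radius cubed, leaving cargo/rhodamine nearly unchanged across sizes. Assuming that it marks the shell overstates size differences there. The scaling is unproven with siRNA, so your particles need a check.

**2. How would you check it?**

Correct for bleed-through and any evanescent decay, exclude nearly empty particles, and plot log rhodamine against log Cy5. Uniform loading gives a slope near 1 for volume or 2/3 for area. Since uniform loading is your very question, also obtain independent radii. Measure scattering from tethered particles in 0–30% w/v iodixanol, normalize to silica beads of 75 nm radius, and fit a Rayleigh–Gans–Debye model.

**3. What will you calculate?**

For area, first try 0.35 mol% Atto-488-DMPE-PEG in place of half the PEG-lipid. For concentration, confirm that rhodamine follows radius cubed, then report Cy5/rhodamine against the cube root of rhodamine intensity.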